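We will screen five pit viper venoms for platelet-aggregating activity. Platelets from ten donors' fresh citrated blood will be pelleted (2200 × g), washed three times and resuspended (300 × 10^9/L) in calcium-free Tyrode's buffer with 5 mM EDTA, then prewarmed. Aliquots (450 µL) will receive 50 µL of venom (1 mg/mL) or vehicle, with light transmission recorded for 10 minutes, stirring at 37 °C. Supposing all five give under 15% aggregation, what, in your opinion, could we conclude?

Let's start with what light transmission aggregometry was built on, which is citrated platelet-rich plasma. That material quietly supplies fibrinogen, von Willebrand factor and enough free divalent cations for integrin αIIbβ3 to bind its ligands. Washed platelets work too, provided we put back calcium and usually fibrinogen.

Our suspension has no added calcium and 5 mM EDTA, still 4.5 mM after the venom goes in. That strips the metal ions the integrin needs, and warming in EDTA at 37 °C also disrupts the complex, largely irreversibly. A venom could activate every platelet and trigger secretion, yet they would be unable to bridge through fibrinogen. We should expect essentially complete loss of true aggregation, even with thrombin. EDTA also inhibits venom zinc metalloproteinases, and washing removes the prothrombin and von Willebrand factor through which some components act. Direct agglutination through GPIb could survive chelation, but that is only one narrow route.

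Could the washing itself flatten the response? Three hard spins can activate or desensitise platelets, particularly to ADP. However, washed platelets normally still respond to strong agonists, so handling is unlikely to explain five negatives at 100 µg/mL venom. Gentler spins would not rescue this buffer.

So we could conclude almost nothing about whether these venoms aggregate platelets, because under 15% is what both active and inactive venoms would probably give. At most, we would have seen no strong agglutination independent of cations and plasma. We should wash with acid citrate and prostacyclin, then rest the platelets in EDTA-free Tyrode's with about 2 mM calcium and 1 mM magnesium, adding fibrinogen for the assay. Each donor's preparation should respond to collagen or thrombin before we trust a negative. A parallel run in platelet-rich plasma would cover cofactor-dependent activity, provided we watch for clotting.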